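What does an inhibitor actually subtract? Biochemists use valinomycin to remove the voltage across a vesicle membrane, expecting an enzyme that pushes charge against that voltage to speed up. But it can also inhibit a nitric oxide reductase directly, cancelling the gain, so that the enzyme seems to move no charge.

Binding assays can err the other way. Excess unlabelled antibody fragment should displace a labelled version only from its receptor. When the labelled fragment carries a cell-penetrating peptide, nonspecific binding seems to fall too, inflating the receptor's share. In both cases, two effects are reported as one.

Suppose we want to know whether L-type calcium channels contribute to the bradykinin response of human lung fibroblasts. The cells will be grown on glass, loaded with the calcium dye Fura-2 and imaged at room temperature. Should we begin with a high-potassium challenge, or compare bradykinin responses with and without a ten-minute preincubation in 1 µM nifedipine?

The second route likewise credits everything a blocker does to one target. Nifedipine corresponds to valinomycin, and the dye, like the enzyme's rate, registers unintended effects too. If the drug lifts the baseline or drains calcium stores, a smaller response could suggest channels that aren't there.

Nifedipine alone can indeed raise calcium in lung fibroblasts at 1 µM, although the evidence is thin and the mechanism untested. So begin with about 50 mM KCl, replacing equimolar NaCl, to open any voltage-gated channels. If cells ignore this but answer bradykinin, an L-type contribution is unlikely. If calcium enters, image fresh cells for two drug-free minutes and throughout five to ten minutes of nifedipine, with matched vehicle runs. Add bradykinin only if that trace stays flat.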